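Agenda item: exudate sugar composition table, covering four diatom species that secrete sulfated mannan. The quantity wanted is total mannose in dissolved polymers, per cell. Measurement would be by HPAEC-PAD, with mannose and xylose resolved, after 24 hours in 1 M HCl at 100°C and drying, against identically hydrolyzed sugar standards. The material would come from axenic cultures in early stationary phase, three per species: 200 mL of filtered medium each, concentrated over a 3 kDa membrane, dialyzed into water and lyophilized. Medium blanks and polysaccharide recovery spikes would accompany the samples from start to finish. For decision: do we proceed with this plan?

Sulfate groups are the first thing to consider, since any mannose that stayed sulfated would not elute with the free mannose standard and would be missed. Sulfate esters are acid-labile, however, and 24 hours in 1 M HCl at 100°C should remove them as well as cleave the mannan backbone. Losing the sulfation pattern would matter for a structural study, but for total mannose it is just what you want.

Such a long hydrolysis can destroy some of the released sugar. Standards taken through the same treatment correct for most of that loss. The correction is imperfect, because free sugar is exposed from the start while polymer-bound sugar is released gradually, but the polysaccharide spikes will show whether overall recovery is materially off. They also cover losses on the membrane, in dialysis and during drying, so a separate hydrolysis series would be unlikely to change the table.

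Sea salt could spoil the chromatography, but dialysis removes it, and drying removes the HCl. Mannose and xylose often overlap on these columns, and you have them resolved. Axenic cultures exclude bacterial consumption and bacterial polymers, while the medium blanks account for carbohydrate from the medium or apparatus. As for quantity, 200 mL of stationary culture, once concentrated, should be ample for a detector as sensitive as PAD.

That leaves what the number means. The 3 kDa membrane lets small oligosaccharides through, and the initial filtration removes cell-bound material and larger gels, which together give a reasonable working definition of dissolved polymers. Some mannose may come from glycoproteins or from lysed cells, although harvesting early in stationary phase limits lysis. Those contributions would complicate a claim about mannan secretion rate, but they legitimately belong in total dissolved polymeric mannose per cell. Three cultures per species will give a fair indication of biological spread for a composition table.

The method measures the quantity you asked for, and its main losses are already tracked. Proceed with the plan as it stands.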